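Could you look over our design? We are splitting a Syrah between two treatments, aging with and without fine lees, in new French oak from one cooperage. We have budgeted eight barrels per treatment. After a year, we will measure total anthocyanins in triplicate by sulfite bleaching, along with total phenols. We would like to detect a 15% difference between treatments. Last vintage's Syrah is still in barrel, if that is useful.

Sulfite-bleaching anthocyanins can have a coefficient of variation (CV) of 30–50% among matched year-old barrels, while total phenols stay near 3%. Polymerization leaves little remainder in the assay's subtraction, so small differences in the readings become large relative differences in the answer. Your design is ample for phenols but could easily miss the anthocyanin effect.

1. Pilot another assay first. Split samples from individual barrels of last vintage between sulfite bleaching and either HPLC or the pH-differential assay. CVs of 3–10% are possible with those two, but support is sparse and nobody has established why.
2. Calculate each assay's CV from the barrel means.
3. For 80% power at 5% significance, allow n = 2 × (2.8 × CV/15)² barrels per treatment. That is about 96 at a CV of 37% and seven at 10%. Add a couple to counts that small, since the formula is approximate.
4. If every assay remains too variable, consider polymeric pigments as your primary outcome, provided they answer your question.

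Do not count on extra replicates, because they leave barrel variation untouched.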